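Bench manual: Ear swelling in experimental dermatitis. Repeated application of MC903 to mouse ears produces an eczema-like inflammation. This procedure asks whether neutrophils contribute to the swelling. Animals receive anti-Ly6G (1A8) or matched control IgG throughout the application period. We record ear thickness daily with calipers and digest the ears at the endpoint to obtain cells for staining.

Thinner ears with fewer neutrophils do not settle the question, because eosinophils in type 2 inflammation can display Ly6G and be removed too. The evidence is limited and comes largely from lung, so check it in skin. Steps 3 and 4 matter most.

1. Stain eosinophils for Ly6G in inflamed ears that were never exposed to 1A8. Include a fluorescence-minus-one control, because the signal may be dim. Healthy ears may not be representative.

2. Build gates that do not depend on Ly6G, which the injected antibody blocks. Requiring eosinophils to be Ly6G-negative would also hide the susceptible ones. Use CD11b, Siglec-F and high side scatter for eosinophils, and take neutrophils as CD11b-positive, Siglec-F-negative and Ly6C-intermediate. Confirm both on cytospins of sorted cells.

3. Count eosinophils, neutrophils and CD4 T cells per ear, since percentages shift whenever one population disappears. For each, calculate percent loss as 100 × (1 − treated count / isotype count).

4. If eosinophils decline, add an anti-CCR3 group with a separate isotype control to learn what their loss does alone. Neutrophils must be preserved, and eosinophil removal must match or exceed that with 1A8, or a negative result will mean little.

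5. Read the groups together. Reduced swelling with 1A8 supports a neutrophil role if eosinophils were preserved or their removal did nothing. If both antibodies help, eosinophil loss could account for both, so try 1A8 in eosinophil-deficient mice. If neither helps, neither cell appears necessary at that depth of depletion, and CD4 T cells and IL-13 are the next candidates.

6. Until then, attribute any effect to anti-Ly6G treatment, possibly involving both granulocytes. Do not claim direct eosinophil killing, because reduced recruitment by neutrophils would give the same counts.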